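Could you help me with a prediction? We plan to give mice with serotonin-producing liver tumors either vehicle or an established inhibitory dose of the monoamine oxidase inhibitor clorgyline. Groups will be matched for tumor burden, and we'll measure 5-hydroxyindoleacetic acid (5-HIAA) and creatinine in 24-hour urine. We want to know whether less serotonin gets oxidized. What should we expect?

Unequal tumors would be the usual objection, but your matching answers it.

You are reading one processed product, and anything that escapes processing goes uncounted. Mosquito cells, for instance, can carry a virus that small RNA sequencing misses, probably because their silencing machinery doesn't cut up its RNA. Likewise, mice like yours can have near-control 5-HIAA despite remodeled right heart valves, possibly because surplus serotonin is glucuronidated instead. Reports are mixed, so anyone trying to prove serotonin excess should check urinary serotonin too.

That gap misleads only when the product stands in for the total supply. Your question is about oxidation itself, and 5-HIAA is what that route yields. Serotonin may well leave by other routes, but it doesn't belong in your count.

Expect lower 5-HIAA/creatinine with clorgyline. Compare the groups as planned, and read a fall as less serotonin oxidized.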